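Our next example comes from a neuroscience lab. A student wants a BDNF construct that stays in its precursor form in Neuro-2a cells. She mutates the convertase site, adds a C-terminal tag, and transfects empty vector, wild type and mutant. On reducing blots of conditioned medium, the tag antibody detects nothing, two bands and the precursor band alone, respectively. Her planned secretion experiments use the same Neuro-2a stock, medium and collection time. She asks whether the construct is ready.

It is, and you should be able to say why. Resistance to cleavage depends on the host as well as the mutation. Trouble arises when someone validates a mutant in one line and carries that conclusion to another with different proteases. GDF15 R193A stays largely unprocessed in SW480, for instance, while Caco-2 cells still make mature-sized protein from it. A second motif at residues 209–212 might be responsible, though that is untested. Before such a move, you scan the whole precursor for backup sites and examine medium from the new host.

Now look at where our student is going next. She is staying with the same cells under the same conditions. Their proteases have already had their chance, and a cut at a nearby backup site would have left a small tagged band. Her wild-type lane shows that she can detect a product of that size.

So she reads the blot in the ordinary way, describes the mutant as cleavage-resistant in Neuro-2a, and starts her secretion experiments.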